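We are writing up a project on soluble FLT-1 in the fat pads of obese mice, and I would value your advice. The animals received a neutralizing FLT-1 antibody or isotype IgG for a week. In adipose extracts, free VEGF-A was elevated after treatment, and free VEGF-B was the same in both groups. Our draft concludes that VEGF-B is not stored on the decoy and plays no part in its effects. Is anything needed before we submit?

Your draft risks dismissing VEGF-B when it may simply still be attached to FLT-1. Neglecting turnover, rise ≈ bound pool × fraction displaced, so even a large store gives no rise if the antibody cannot pry it loose. VEGF-A is no positive control for this, because ligands with overlapping sites can respond differently to one antibody. The evidence for that comes from a single antibody on plate-bound receptor, with the mechanism unknown, so check yours as follows.

1. Build the complexes first, or you will test only whether new binding is blocked. Give blocked, FLT-1-coated wells either VEGF-A or VEGF-B, beginning with 2 ng/ml for two hours at room temperature.
2. Challenge them for around six hours with ligand only, ligand with isotype, or ligand with your antibody. Use one ligand concentration throughout and an antibody series spanning the likely adipose exposure.
3. Wash and measure what remains using a biotinylated antibody to the ligand, followed by streptavidin-HRP. Make sure the signal is distinct and unsaturated.
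4. Compute fraction displaced = 1 − (antibody signal / isotype signal) from background-corrected readings. Your conclusion depends chiefly on this number.
5. Verify that your antibody does not shift either ELISA's standard curve. Also verify that excess FLT-1 suppresses the signal, with a predicted free fraction of about Kd / (Kd + R) for a molar receptor-site concentration R. These controls cannot replace step 4.

Now revise the claims one ligand at a time. A displaced ligand that rose was probably sequestered, in an unknown amount. A displaced ligand that stayed level may have a small pool or be removed rapidly. If VEGF-B resists, or you submit without testing it, state that neither sequestration nor a biological role has been excluded.

To resolve a resistant result, quantify the complexes, switch to a proven displacer, or knock down soluble FLT-1 through its unique region. The last option also spares the membrane receptor, which an ectodomain antibody would block.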